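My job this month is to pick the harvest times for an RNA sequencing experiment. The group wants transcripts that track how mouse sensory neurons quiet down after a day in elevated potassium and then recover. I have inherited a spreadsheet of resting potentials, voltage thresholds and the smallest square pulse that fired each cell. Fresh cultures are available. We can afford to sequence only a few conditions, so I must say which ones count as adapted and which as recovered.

Choosing from this spreadsheet could label adapted cultures as unaffected, or suppressed cultures as recovered, and the sequencing comparisons would inherit those labels. A neuron with reduced sodium current can still fire once to a sharp onset. I need ramps, precisely because they let channels inactivate on the way to threshold. That mechanism is an inference, and steps sometimes do detect the change, so every cell gets both.

1. I'll patch small neurons within an hour of washout, note resting potential and input resistance, and hold at −60 mV.
2. I'll deliver ramps lasting 1 s, each peaking 10 pA above the last, until spiking is dependable or I hit 1 nA. Duration stays constant because slope matters. Most pilot controls should fire below that limit.
3. I'll locate step rheobase, the least current that evokes a spike, using 1 s pulses spaced 10 pA apart.
4. I'll count spikes at that current and at double, triple and quadruple it, since groups may separate only at the top.
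5. I'll sort cells into single, repetitive and delayed spikers, with delayed meaning a latency of at least 100 ms at rheobase. I'll also measure the first spike's half-width and fall time, which may shorten.
6. I'll verify that cells silent on ramps still fire to steps, so that bad recordings aren't mistaken for adaptation.
7. I'll base the decision on ramp rheobase and the share of cells responding, using Fisher's exact test for the latter. Nonresponders stay in as censored at 1 nA, because removing them shrinks the effect. Then I'll rerun the rheobase comparison on responders alone.
8. I'll repeat everything after 24 hours back in normal medium, against controls of equal culture age.

I'll recommend an adapted harvest where ramp firing is impaired, and a recovered harvest only where ramp responses and repetitive firing have returned toward control levels.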